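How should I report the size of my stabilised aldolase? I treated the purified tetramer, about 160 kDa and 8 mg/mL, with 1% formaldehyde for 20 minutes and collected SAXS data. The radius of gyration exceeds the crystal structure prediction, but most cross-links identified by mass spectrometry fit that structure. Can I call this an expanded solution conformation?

You cannot conclude that yet. Although cells tolerate 1% formaldehyde, purified proteins can aggregate in it within 10 minutes, which inflates the radius. Most cross-links can still fit the structure in a damaged sample, so their agreement settles nothing.

Repeat the preparation with the NHS ester BS³, freshly dissolved in amine-free buffer at pH 7.4. At 1-10 mM it usually leaves scattering essentially unchanged for up to an hour. Molar excess is reagent concentration in mM times mass in kDa, divided by protein concentration in mg/mL. For you, 1 mM gives 1 × 160 / 8, or 20-fold per tetramer. Start with 30 minutes, quench with 20-50 mM Tris at pH 8, and confirm linkage on a denaturing gel.

If you must use formaldehyde, try 0.1% for 10-20 minutes and quench with 500 mM Tris at pH 8.

Either way, measure untreated aldolase too, since it may already contain larger oligomers. Subtract matched backgrounds, overlay the curves and reject any treatment that adds intensity at q below about 0.5 nm⁻¹.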